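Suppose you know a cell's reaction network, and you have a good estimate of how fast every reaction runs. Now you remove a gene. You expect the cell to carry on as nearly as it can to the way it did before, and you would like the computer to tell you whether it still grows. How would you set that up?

Most people minimize the summed flux changes, or their squares, and that lets bookkeeping decide. Halve a reaction's coefficients and its flux doubles. The chemistry is identical, but the penalty grows, and your mutant may switch between living and dead.

So compare how much of each metabolite gets made. Make all reactions one-way by splitting the reversible ones. For every internal metabolite, add coefficient times flux over its producers. Halving and doubling now cancel. Block the deleted reactions, keep steady state and bounds, minimize the summed absolute changes in those totals, and read off growth.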